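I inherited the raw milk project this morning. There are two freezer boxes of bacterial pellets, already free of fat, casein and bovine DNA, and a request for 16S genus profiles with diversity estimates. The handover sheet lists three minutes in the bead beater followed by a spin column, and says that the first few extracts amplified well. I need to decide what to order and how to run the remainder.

I should digest these pellets before beating them. That means lysozyme together with 100 U mutanolysin at 37 °C, then 10 µL proteinase K (12.5 mg/mL) at 55 °C, for just 30 minutes each. Ten minutes at 70 °C, the beads and the column come afterwards.

It is tempting to trust the sheet, but I would expect good amplification either way. What I risk with beads alone is too small a share of Staphylococcus and Streptococcus and a lower Shannon value. Their walls probably need softening first.

Nor can I treat the harshest setting as my reference. I'll order a whole-cell mock with those two genera, some Gram-negatives and Corynebacterium, since a DNA standard would say nothing about lysis. After digestion, half the tubes get 10 seconds at 4 m/s and half get six 30-second rounds at 6.5 m/s. The closer match to the known mixture wins.

Other groups have had mixed outcomes, so I'll also profile replicates of one milk with and without enzymes. Greater evenness there would suggest better coverage, though it wouldn't prove accuracy.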